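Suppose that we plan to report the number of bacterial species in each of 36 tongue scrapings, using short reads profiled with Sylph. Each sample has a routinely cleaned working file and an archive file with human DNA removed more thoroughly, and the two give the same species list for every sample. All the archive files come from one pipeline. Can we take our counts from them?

A species is counted only when enough matching reads survive host removal, so a filter can lower richness by taking those reads away. In nasal reads already cleaned with default Bowtie2 against GRCh38, a very-sensitive-local, unpaired second pass removes about two-thirds of Sylph's species per sample.

The size of any such effect is the count before refiltering minus the count afterwards. Here both versions of every scraping yield the same list, so that difference is zero. Take the counts from the archive files, and state the filter's settings and reference beside them.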